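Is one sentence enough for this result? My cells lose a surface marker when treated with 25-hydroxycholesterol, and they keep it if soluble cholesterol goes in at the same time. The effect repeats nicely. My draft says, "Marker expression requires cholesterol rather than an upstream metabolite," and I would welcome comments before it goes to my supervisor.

That sentence needs another measurement, because added cholesterol can switch the repressed SREBP-2 genes back on. Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 with vehicle, each sterol alone and, crucially, both together. Divide each 2^(−ΔCt) by its matched vehicle value, taking ΔCt as target minus reference Ct. If the rescued cells remain repressed, cholesterol probably bypassed the block. If expression recovers, you may simply have cancelled the inhibition, so upstream metabolites remain possible. In that case, write that cholesterol counteracted the oxysterol and the marker tracked pathway expression.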